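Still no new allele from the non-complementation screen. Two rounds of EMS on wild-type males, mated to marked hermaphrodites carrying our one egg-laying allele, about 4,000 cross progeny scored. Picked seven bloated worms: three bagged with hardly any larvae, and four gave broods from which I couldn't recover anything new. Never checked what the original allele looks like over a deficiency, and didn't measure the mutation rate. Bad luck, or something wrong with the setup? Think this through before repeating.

Bad luck is plausible: at a typical one knockout per 2,000 genomes, you would expect two hits and get none about 14% of the time. However, you may be losing alleles, so check these before repeating.

1. Put your allele over a deficiency. If those animals die or barely reproduce, new nulls probably will too, so switch to an F2 screen or CRISPR deletion.
2. Revisit the four broods. New alleles may be homozygous lethal or sterile, so keep heterozygous siblings and follow the unmarked chromosome using a tightly linked marker and balancer. Some picks may simply have been sick, or mosaic: EMS lesions in sperm can become mutations after fertilisation and miss the germline.
3. Measure mutagenesis by scoring F1 unc-22 twitchers in 1% nicotine, and check that they transmit. If few do, try treating males around L2, so mutations become fixed before sperm form. The benefit in males is uncertain, so recheck transmission.

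If these look fine, screen about 10,000 more, picking candidates early and cutting open bagging mothers to rescue larvae.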